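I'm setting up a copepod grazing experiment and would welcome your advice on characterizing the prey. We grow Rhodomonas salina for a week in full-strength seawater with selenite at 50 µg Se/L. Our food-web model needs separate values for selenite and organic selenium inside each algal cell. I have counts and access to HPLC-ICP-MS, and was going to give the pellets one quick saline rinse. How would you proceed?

Replace that rinse with three rounds of resuspension and centrifugation, each using cold 0.6 M NaCl and 2.4 mM NaHCO₃ plus 25 mM sodium phosphate (pH 7.5). Otherwise, selenite coating the prey may enter your model as internal selenium. Phosphate releases more of it than saline does, while organic forms mostly stay put.

Rhodomonas is delicate, and suitability for fragile cells is unestablished, so match your medium's osmolality and test first. Analyze cell extracts after successive washes, with and without phosphate. Proceed if selenite per cell settles while organic selenium is retained.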